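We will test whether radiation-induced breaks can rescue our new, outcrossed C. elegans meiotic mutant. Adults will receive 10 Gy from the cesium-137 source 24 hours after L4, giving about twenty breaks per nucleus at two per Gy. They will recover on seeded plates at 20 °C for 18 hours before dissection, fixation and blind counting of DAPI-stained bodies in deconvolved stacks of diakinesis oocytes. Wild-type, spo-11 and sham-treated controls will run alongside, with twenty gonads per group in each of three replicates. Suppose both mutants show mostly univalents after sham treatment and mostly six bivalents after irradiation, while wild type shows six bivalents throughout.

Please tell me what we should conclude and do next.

This outcome would point to a shortage of meiotic double-strand breaks. A mutant unable to pair homologues, repair breaks or convert them into crossovers should retain univalents after irradiation, or develop fragments and aggregates. Recovery of six bivalents, matching spo-11, indicates that the downstream machinery works when breaks are supplied.

The most obvious risk is that radiation lowers the count by fusing chromosomes. That is unlikely to explain this result, because fusions should give variable numbers of irregular bodies, whereas the outcome described is a consistent six. Timing also looks sound. Oocytes scored 18 hours later should have been in pachytene when irradiated, and rescue of spo-11 shows that they could still form crossovers. The sham groups account for age and handling, while blind counting across three replicates makes a scoring artefact improbable for a change from about twelve bodies to six.

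A subtler possibility is that extra breaks compensate for inefficient crossover formation. However, twenty breaks amount to only three or four per homologue pair, a modest supply that is unlikely to overcome a downstream defect severe enough to leave mostly univalents. The real limit is mechanistic. Rescue cannot distinguish absent breaks from greatly reduced ones, or a direct partner of SPO-11 from a factor governing its expression, timing or access to chromatin.

Run the experiment as designed, and on this result conclude that the mutant is very probably defective in initiating breaks, with crossover formation largely intact. The next experiment should be RAD-51 staining of unirradiated mutant, wild-type and spo-11 gonads, counting foci from the transition zone through pachytene. Few or no foci in the mutant would independently support that reading and show how closely it approaches the loss of SPO-11 itself.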